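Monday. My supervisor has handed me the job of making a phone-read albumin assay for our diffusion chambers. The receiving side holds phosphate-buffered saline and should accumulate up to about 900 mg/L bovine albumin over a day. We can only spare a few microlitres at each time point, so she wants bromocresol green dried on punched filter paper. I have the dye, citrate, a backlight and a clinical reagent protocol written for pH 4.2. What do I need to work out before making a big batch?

The main decision is pH, and I shouldn't simply lift it from that protocol. Keeping the dye acidic and yellow makes sense in a cuvette, but on paper it can leave the calibration two or three times shallower than it needs to be. The explanation is unsettled, although the pH in a rewetted disc may well differ from the pH in my bottle.

My first discs will get 2.5 mM dye in 10 mM citrate at pH 5. I'll make pH 4 and pH 6 versions too, and run saline standards on all three in triplicate on one afternoon. Slopes can drift as much as twofold between sessions, so comparing different days would tell me little.

At 15 minutes I'll take the picture and extract the red channel. For each line I want the slope, the linear range and the detection limit, which is 3.3 × the intercept's standard deviation ÷ the absolute slope. A green blank won't disqualify anything. I must watch pH 6, though, since it may be steeper but straight over too short a stretch for my time course.

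Buffer strength comes second. I'll try 10, 25 and 50 mM. I could lose about a third of the slope by 50 mM, and around 100 mM I'd expect curvature, so I can't just add plenty for safety. If I move far from 10 mM, I'll repeat the pH comparison.

Third, my samples contain phosphate, which could overwhelm weak citrate and turn the dye bluer, mimicking albumin. I'll compare standards in chamber fluid with those in plain saline. If they disagree, I'll test more citrate or a lower pH and weigh the cost in slope. Last, I'll spike actual chamber samples and check recovery.

These starting numbers have only a narrow evidence base, so the big batch waits until my own curves support them.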